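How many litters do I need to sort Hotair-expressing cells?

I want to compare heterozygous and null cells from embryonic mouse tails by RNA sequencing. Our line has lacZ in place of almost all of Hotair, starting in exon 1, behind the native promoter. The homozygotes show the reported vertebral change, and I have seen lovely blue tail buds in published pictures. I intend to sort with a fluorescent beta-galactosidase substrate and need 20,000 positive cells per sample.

The natural first move is to estimate the positive fraction from those pictures and calculate cells per embryo. With your allele, however, there may be no specific signal to sort on.

The near-complete Hotair replacement causes the vertebral change but fails as a reporter. Faithful tail bud staining belongs to the smaller replacement starting in exon 2. One paper can include several alleles, so compare your breakpoints with those of the pictured line. Otherwise you could end up sequencing cells selected for background fluorescence.

Before expanding the colony, stain about five day 12.5 heterozygotes with X-gal for up to 24 hours. Add wild-type littermates and an established lacZ line, and test for Hotair RNA in matched wild types. Blank heterozygotes, with RNA present and a blue control, point to the allele.

In that case, locate the expressing region by in situ hybridization and dissect it from both genotypes. Alternatively, sort from the exon 2 line, remembering that retained RNA makes it a less certain null. Calculate litters from a trial of whichever preparation you choose.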